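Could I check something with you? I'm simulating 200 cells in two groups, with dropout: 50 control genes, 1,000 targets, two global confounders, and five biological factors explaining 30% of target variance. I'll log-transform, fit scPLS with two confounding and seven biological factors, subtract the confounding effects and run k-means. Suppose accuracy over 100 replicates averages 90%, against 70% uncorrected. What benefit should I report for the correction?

My first thought is that seven fitted biological factors exceed the five simulated. Could the extras absorb something important? With 200 cells and 1,000 targets, two spare dimensions cost little, and one may usefully capture the group difference. Only the confounding effects are subtracted, and their number is correct, so I see little danger there.

Next I wonder whether dropout leaves enough control information. Even if roughly half the control measurements were lost, each cell would retain about 25 for estimating two confounders. Severe dropout could limit the correction, but that cost is already included in the 90%.

For scale, I have about 140 correctly assigned cells before correction and 180 afterwards, against roughly 100 by chance for balanced groups. Even if the paired gain varied by 15 points between replicates, its standard error would be only 1.5 points.

I would report that scPLS improved mean clustering accuracy by 20 percentage points, from 70% to 90%, under these simulated conditions. Equivalently, it cut misclassification by two thirds, or about 40 cells per dataset. I would give the interval from the paired differences and state the dropout level and fitted factor numbers.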